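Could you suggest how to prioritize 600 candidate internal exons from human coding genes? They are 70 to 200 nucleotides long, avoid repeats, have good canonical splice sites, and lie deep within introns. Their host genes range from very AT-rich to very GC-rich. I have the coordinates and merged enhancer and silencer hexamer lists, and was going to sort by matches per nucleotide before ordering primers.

Your genes vary widely in composition, so that sort would partly rank their backgrounds. Real exons usually contrast with their own introns, particularly in silencers, and most pseudo-exons don't.

Shorten each candidate by 3 nucleotides at both ends. Collect 100 intronic nucleotides on either side, leaving gaps of 20 before the exon and 6 after. For each list, find the proportion of positions covered in the candidate, De, and both flanks together, Di. Sort by (De − Di) / max(De, Di), treating 0/0 as zero. Order primers first for candidates with clearly negative silencer and positive enhancer values.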